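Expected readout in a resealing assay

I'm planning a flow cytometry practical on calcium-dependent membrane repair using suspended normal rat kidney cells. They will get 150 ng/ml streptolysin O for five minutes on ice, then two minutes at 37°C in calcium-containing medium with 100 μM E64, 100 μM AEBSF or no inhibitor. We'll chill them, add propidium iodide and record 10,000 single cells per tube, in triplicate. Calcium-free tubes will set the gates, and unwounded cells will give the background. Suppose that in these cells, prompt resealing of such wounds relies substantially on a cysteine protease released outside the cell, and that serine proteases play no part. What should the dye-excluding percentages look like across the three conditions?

Streptolysin O binds on ice and forms pores on warming. Cells that reseal during the two minutes will exclude propidium iodide, and chilling largely halts further repair. E64 enters cells poorly but readily reaches a released cysteine protease, so it should slow resealing. AEBSF inhibits serine proteases, which have no role here.

Protein pores might be repaired differently from mechanical tears, but that would matter only if you extended the conclusion to other injuries. All three conditions receive the same wound, and the protease dependence you have assumed applies to exactly that wound, so the prediction is unaffected.

Absolute percentages will depend on toxin activity and cell density. As a rough illustration, unwounded cells might be over 90% dye-excluding and calcium-free wounded cells 10–20%. Against those limits, expect the uninhibited and AEBSF tubes to be high and about equal, perhaps 60–80%, and the E64 tubes to be clearly lower, perhaps 30–50%, though probably still above the calcium-free level.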